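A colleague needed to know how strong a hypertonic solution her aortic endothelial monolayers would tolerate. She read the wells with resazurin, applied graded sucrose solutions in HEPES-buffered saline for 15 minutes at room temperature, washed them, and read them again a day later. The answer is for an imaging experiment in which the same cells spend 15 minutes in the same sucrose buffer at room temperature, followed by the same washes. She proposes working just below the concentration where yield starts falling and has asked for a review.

Readings like these arise when a solution draws water from cells and those that remain attached and active later reduce the dye. The signal therefore combines injury from shrinkage, from the solute and from washing.

That combination causes trouble when a sucrose curve is turned into a general volume limit for other solutions, such as cryoprotectants. Sucrose can injure endothelial monolayers more than NaCl at the same nominal osmolality, so that job calls for matched series of both. Reports vary between laboratories, and anyone transferring a limit should check the difference in their own cells.

Here, however, the imaging uses the very solute, duration, temperature and washes that she tested. Any harm peculiar to sucrose belongs in her answer, and a salt curve would not change her choice. Her design is right, and she should finish as usual.

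1. Confirm the concentrations. Sucrose at molality m adds about m(1 + 0.095m) Osm/kg to the buffer, with m calculated per kilogram of water. Check the solutions by osmometry.

2. Divide each well's 24-hour signal by its pretreatment signal to allow for uneven seeding.

3. Divide that ratio by the corresponding ratio for identically washed isotonic controls. This gives yield, Y, corrected for growth and ordinary handling losses.

4. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic, A is the lower plateau, B is the midpoint of the decline and C sets its steepness.

5. Select a concentration below the first appreciable decline, leaving room for scatter among replicates.

6. Run the whole imaging procedure at that concentration, and confirm that the monolayer is attached and healthy the following day.

She can report the result as the tolerated osmolality for 15 minutes in this sucrose buffer and proceed with her imaging.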